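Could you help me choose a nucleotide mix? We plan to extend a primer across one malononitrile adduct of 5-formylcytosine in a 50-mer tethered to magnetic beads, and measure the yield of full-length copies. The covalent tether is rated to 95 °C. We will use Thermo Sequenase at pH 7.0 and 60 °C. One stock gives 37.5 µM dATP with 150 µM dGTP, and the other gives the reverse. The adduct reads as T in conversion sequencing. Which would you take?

Most people would worry about template coming off the beads during a hot incubation, but your tether is rated well above your working temperature.

What matters more is that two nucleotides can fill the same position, and that your yield depends on what happens afterwards. Being accepted readily by an enzyme doesn't make a building block a good foundation for the next one. If it is a poor one, adding more crowds out the alternative that would have let the chain grow.

Opposite your adduct, the poor foundation is known to be A. In solution at pH 7.0, Thermo Sequenase inserts both A and G, and pauses after A. Reading as T tells you what is in the finished copies of a conversion assay, and nothing about those left unfinished. Estimates from a related enzyme put A insertion near 85% with your second stock and 30% with your first. Those aren't stall fractions, but I would expect the second to lower your yield, and you might well blame crowding on the beads.

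Take the first stock, so that 150 µM dGTP outcompetes 37.5 µM dATP. Have dCTP and dTTP at 75 µM each, and allow two hours, since insertion at the adduct is slow. I can't promise identical behaviour on a surface, so run free template in parallel and compare stalled with full-length product on a denaturing gel. If both still pause heavily, reduce the dATP:dGTP ratio in stages, backing off if new stops appear at template T positions.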